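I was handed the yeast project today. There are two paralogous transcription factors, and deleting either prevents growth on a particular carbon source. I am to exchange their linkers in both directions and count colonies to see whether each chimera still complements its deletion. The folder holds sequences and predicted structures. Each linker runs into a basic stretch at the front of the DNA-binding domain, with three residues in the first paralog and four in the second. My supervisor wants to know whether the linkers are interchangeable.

Ordinarily I would count back from a conserved residue and trade equal blocks, but that would cut through one of these stretches. Leaving three positions untouched gives the first protein a fourth basic residue and strips one from the second. Both might grow badly, and I would wrongly declare the linkers incompatible.

So I will highlight each entire stretch first, align them end to end, and put a gap inside the shorter. The models will give me the last equivalent residue of the upstream fold, and each insert will start after it. Each will finish before its own parent's basic stretch. Whatever lengths result, I will keep them.

Before ordering, I must read all four joins and confirm that the first protein retains exactly its three basic residues and the second its four.

If the extra residue could plausibly be linker, I will build both alternatives and plate them with wild type, checking for equal expression. I will trust only defects common to both. The precedent is one mouse pair, so I cannot predict the size here.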